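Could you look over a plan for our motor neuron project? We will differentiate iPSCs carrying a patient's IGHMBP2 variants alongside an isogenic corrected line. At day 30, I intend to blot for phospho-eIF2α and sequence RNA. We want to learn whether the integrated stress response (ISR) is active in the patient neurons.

Add a two-color ATF4 translation reporter, read by flow cytometry, before accepting any negative result. In K562 full knockouts it detects a small rise that your assays miss. Whether neurons or patient variants share that behavior is unsettled.

Verify induction with thapsigargin, then compare reporter/reference ratios, watching for a fading reference color. Give both genotypes vehicle or the inhibitor ISRIB, since corrected neurons may respond too, and separately re-express IGHMBP2. If patient ratios are higher and both interventions significantly narrow the difference, describe that as consistent with mild ISR activity. Otherwise, report ratios alone.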